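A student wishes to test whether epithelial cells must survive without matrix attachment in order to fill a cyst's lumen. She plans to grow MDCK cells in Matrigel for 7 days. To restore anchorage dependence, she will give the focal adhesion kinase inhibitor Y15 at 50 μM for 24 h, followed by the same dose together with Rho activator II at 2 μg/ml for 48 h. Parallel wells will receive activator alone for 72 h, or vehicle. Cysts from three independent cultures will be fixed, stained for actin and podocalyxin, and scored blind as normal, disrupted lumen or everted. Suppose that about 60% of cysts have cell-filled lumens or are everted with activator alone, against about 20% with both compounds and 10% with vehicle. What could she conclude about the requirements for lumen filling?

Consider what a cell in one of these cysts goes through. By day 7 it usually sits in a polarized wall around an open lumen, attached to matrix and receiving survival signals partly through FAK. It then meets 50 μM Y15 for a full day before any activator arrives. The drug acts on this attached cell just as it would on one stranded in the lumen, so it does not selectively restore anchorage dependence.

The dose is the main problem. Y15 commonly impairs adhesion and viability at roughly ten to a few tens of micromolar, and here exposure lasts 72 hours. The cell is likely to be arrested, badly stressed or dying by the time it is asked to respond. It must then take up the activator, contract, and move or divide to fill the lumen or evert. If it cannot, the surrounding gel can hold the cyst in its original shape, and actin and podocalyxin staining may still earn it a normal score. Disabling about four in five otherwise responsive cysts would give the fall from 60% to 20%, which is plausible at this exposure.

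The comparison also gives the combination only 48 hours of activator against 72 hours alone. That could explain part of the gap if the phenotype develops late, though I would rank it below toxicity.

She could conclude only that this Y15 regimen reduces the combined frequency of filling and eversion. The likeliest explanation is that the cells were too impaired to remodel, so it does not show that filling requires survival without attachment. She should add Y15 alone, match activator timing, score filling separately, and find a dose that lowers FAK phosphorylation while leaving wall cells alive and dividing. Live imaging with a death reporter should then show cells entering the lumen and dying selectively there, with filling restored by blocking apoptosis, if her idea is right.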